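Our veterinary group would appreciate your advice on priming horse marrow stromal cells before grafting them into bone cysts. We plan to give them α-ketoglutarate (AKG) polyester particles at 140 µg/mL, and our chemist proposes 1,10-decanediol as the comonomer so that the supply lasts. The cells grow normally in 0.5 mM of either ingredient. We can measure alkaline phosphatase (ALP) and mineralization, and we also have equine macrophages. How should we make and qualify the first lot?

Make your first lot with 1,8-octanediol. This choice matters most, because the polymer delivers as many diol molecules as AKG molecules. Decanediol particles can suppress osteoblast differentiation and worsen macrophage inflammation, while octanediol particles favor differentiation with little macrophage effect.

Your growth check does not settle the matter. Peak diol in mM equals µg/mL of polymer divided by 284 for decanediol, or 256 for octanediol, so your dose does stay just under 0.5 mM. However, particles can do harm at levels where dissolved diol does none, possibly because cells swallow and concentrate them.

1. Melt AKG and octanediol 1:1 by mass, and stir without catalyst for 36 hours under vacuum at 120 °C. Look for a molecular weight around 11–12 kDa.
2. Prepare a second melt that also contains 6 kDa polyethylene glycol (PEG), equal in mass to the AKG, as this tends to strengthen activity. Aim for about 13% incorporation by weight, judged from the proton NMR signal near 3.65 ppm. Excess PEG makes the product dissolve in water.
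3. Recover the plain polymer by precipitating from dichloromethane into methanol, and the copolymer from methanol into water.
4. Dissolve 50 mg in 1 mL of dichloromethane and emulsify into 10 mL of 2% polyvinyl alcohol. Probe-sonicate for two minutes for roughly 100 nm particles, or homogenize for roughly 1 µm.
5. Titrate the sizes separately in 24-well plates, centering on 20–30 µg per well for the small, usually more active particles and 60 µg for the large. Measure AKG release too.
6. Pass a lot only when ALP and mineralization surpass untreated cells, free diol and size-matched PLGA. Check macrophage cytokines both with and without lipopolysaccharide.

Only two diols have been compared, and horse cells may rank them differently, so step 6 is decisive. Do not count on the particles to calm inflammation or to repair bone without the graft.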